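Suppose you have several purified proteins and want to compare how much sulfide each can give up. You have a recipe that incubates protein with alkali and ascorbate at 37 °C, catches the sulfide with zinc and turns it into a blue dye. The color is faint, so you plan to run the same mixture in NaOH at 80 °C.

Before you turn up the heat, take out the ascorbate. It seems natural that making sulfide should require a reductant, but alkali does the job alone. Ascorbate adds nothing at 37 °C, and in NaOH at 80 °C it sharply lowers the yield. The reason is not established.

Start with 0.5 mg of protein in 50 µL. Add 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, then 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. That gives about 40 mM zinc, and it must be there before heating, or you lose most of your signal. Shake the capped tubes at 95 °C for 45 minutes.

Spin, wash the pellet three times with phosphate-buffered saline, and add 200 µL of water. Develop for 30 minutes with 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride in 4 M HCl. Read at 663 nm against blanks and standards treated alike. Call the result alkali-labile sulfur, because ordinary disulfides contribute too.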